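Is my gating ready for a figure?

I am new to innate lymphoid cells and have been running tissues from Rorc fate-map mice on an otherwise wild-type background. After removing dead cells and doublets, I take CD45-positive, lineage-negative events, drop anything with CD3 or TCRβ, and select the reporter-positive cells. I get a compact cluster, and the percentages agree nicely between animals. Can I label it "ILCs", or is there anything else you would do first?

Best answer: Run fresh samples with CD5, ideally on its own detector, and label only the CD5-negative cells as ILCs. Your reporter also marks αβ T cells, which can turn down CD3 and TCRβ while keeping CD5 high. Even a compact, reproducible cluster can be around 40–80% T cells. That estimate has little data behind it, so check each mouse and tissue yourself. Draw the cutoff using a fluorescence-minus-one tube and your sample's T cells, then multiply your percentage by the fraction that is CD5-negative. Put that plot in the figure.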